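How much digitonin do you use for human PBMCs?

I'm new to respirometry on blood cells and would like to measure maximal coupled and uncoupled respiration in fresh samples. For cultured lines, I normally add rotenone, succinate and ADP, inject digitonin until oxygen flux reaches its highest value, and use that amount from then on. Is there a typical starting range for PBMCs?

Usually 3–6 µg per million cells works, but your procedure will overshoot. PBMCs respond biphasically, and the highest-flux dose leaves uncoupled respiration (E) below ADP-stimulated respiration (P) in the actual assay.

Give healthy donor cells 2, 3, 4, 5 or 6 µg per million, one dose per chamber. Get P with saturating complex I and II substrates plus ADP, and E by FCCP titration, correcting both for residual oxygen consumption. Keep the dose where they agree and neither has dropped. Go too low and you underestimate P. Go too high and you lose E, followed by P.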